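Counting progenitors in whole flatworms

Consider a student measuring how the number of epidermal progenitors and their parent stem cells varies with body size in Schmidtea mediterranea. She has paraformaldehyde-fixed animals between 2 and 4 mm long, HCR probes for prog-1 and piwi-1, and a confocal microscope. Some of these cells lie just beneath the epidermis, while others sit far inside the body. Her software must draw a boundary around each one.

After bleaching, soak the specimens in DEEP-Clear S1 at 37°C for 30 minutes. Although devised to remove pigment, it makes HCR labeling both brighter and more uniform at depth. Traditional proteinase K treatment chiefly aids penetration and contributes nothing on top of S1. Perform the four 30-minute probe washes at room temperature for about triple the signal obtained at 37°C, checking specificity with irradiated and no-probe controls. Mount in ProLong Glass, since Scale S4 destroys the fluorescence. These recommendations come from limited evidence, so check deep optical sections against hand counts.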